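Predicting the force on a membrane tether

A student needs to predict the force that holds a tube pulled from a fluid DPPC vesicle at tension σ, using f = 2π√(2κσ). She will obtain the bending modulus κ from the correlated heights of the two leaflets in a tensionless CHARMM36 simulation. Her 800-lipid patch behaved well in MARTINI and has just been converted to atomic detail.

Enlarge the patch first. Leaflets undulate together only below a wavevector qd, about 0.82 nm⁻¹ in CHARMM36 against 1.1 in MARTINI. Her box now supplies two usable wavevector magnitudes for three unknowns, however long it runs.

Use about 1,800 lipids and sample well beyond 700 ns to approach 5% in κ. For box side L, fit the leaflet height cross-spectrum C below 0.9qd:

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

Let κ, the tilt modulus κθ and qd all vary. The predicted force inherits half the relative error in κ.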